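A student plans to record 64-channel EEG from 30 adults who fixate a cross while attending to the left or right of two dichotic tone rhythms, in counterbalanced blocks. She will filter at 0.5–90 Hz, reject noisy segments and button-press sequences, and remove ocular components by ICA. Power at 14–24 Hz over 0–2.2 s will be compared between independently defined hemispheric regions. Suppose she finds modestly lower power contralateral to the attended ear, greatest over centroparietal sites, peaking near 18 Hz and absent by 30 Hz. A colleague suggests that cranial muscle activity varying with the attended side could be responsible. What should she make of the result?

The telling detail is that the effect peaks near 18 Hz and is gone by 30 Hz, although the recording extends to 90 Hz. Cranial muscle activity can reach into the beta band, and a slight jaw or neck asymmetry could follow the attended side, surviving both counterbalancing and ocular ICA. But muscle power is broadband and remains strong well above 30 Hz. If it produced the difference at 18 Hz, that difference should persist or grow at higher frequencies, where cortical signals are weaker.

The location points the same way. Muscle contamination is usually greatest at the temporal, frontal and posterior edges of the cap, whereas this effect is centroparietal. A contralateral decrease is also the direction expected when attention engages one hemisphere more strongly.

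Muscle is therefore an unlikely explanation. She should report a modest lateralization of cortical beta power with auditory spatial attention, with lower power opposite the attended ear, and can answer her colleague with the spectrum and scalp map she already has.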